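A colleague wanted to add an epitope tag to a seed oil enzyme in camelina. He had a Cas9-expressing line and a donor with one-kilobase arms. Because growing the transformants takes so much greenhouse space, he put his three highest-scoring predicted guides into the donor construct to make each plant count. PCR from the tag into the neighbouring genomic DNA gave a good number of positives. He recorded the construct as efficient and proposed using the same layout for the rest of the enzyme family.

His PCR shows that one junction formed, which is too little to establish that the layout is efficient. In Arabidopsis, where one guide already gives good knock-in, adding cassettes can reduce precise events severalfold without reducing junction positives. This applies to repeated and mixed guides alike, and the additions may bring no more cutting. The evidence is narrow, other labs report mixed outcomes, and camelina may behave differently, so he needs his own comparison before committing the whole family.

He should first test each guide alone in his Cas9 line, measuring indels in about twenty transformants per guide. Neither prediction scores nor performance in an all-in-one vector can replace this. He should then build the donor with one cassette of the winner and transform it alongside his existing construct.

The most important change is the scoring. He should keep one tally for junction positives and another for precise events. A plant enters the second only if primers outside both arms amplify the correct full-length allele. He can start on the DNA he already has.

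If the single cassette gives a few percent precise events, he should keep it and add nothing as insurance. If it gives well under one percent, extra cassettes become reasonable, as they would if he could not test guides at all. He could then try three copies of the best guide or four different guides, as well as the runner-up alone, always with the original construct alongside. Reusing one U6 promoter appears acceptable.

Greenhouse space should be booked from the precise rate p. About 3/p transformants give a 95% chance of at least one event, so a rate of 2% calls for 150 plants.

Finally, he should ask whether the added cassettes raised both indel frequency and precise yield, using Fisher's exact test for the precise counts. With only a handful of events, any ranking remains provisional.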